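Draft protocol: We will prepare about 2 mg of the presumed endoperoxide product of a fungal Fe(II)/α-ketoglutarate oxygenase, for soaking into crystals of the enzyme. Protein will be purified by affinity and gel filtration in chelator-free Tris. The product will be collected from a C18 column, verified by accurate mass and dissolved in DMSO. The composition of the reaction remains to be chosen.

Comments: The compound has a weak bond and must survive its own synthesis. Ingredients included for one purpose often react wherever else they can. Hydrochloric acid, used for deprotection, can also strip or exchange the bromine on a very electron-rich ring, probably by reversing the bromination.

The risk here is the iron that you would ordinarily add. Whatever the enzyme leaves unbound can probably break the peroxide, giving an isomer that accurate mass cannot distinguish. You might spend your crystals on a ligand that the enzyme never made. Complete the draft as follows.

1. Add no iron initially, and let the copurified metal do the catalysis.
2. Pilot 10 µM enzyme with 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate at pH 7.5, for 2.5 hours at 30 °C.
3. Include 100 µM FeSO₄ in a comparison reaction only, and stop both without acid.
4. If the two give equal masses at different retention times, prepare the ligand without added iron.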